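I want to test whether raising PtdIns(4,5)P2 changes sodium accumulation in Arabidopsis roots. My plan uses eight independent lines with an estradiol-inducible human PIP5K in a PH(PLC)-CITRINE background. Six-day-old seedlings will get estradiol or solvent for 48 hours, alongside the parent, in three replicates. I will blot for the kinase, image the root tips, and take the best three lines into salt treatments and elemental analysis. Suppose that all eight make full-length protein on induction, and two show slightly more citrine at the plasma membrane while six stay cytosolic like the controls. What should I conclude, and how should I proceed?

You could conclude that induction works, but not yet that PtdIns(4,5)P2 has risen, or that six lines have failed. Full-length protein in all eight argues against silencing or truncation. Poor estradiol delivery is also unlikely, although a seedling blot does not prove expression in the cells you imaged. The human enzyme could be inactive or misplaced, but an active one could give the same pictures.

The lipid it makes need not stay put. Phosphatases can return it to PtdIns4P, while phospholipase C can split it into diacylglycerol and inositol trisphosphate, which plants readily convert to phosphatidic acid and higher inositol phosphates. Over 48 hours, production could rise considerably with little accumulation. That is a real risk for your question, because phosphatidic acid influences salt responses, and drawing down PtdIns4P could itself affect membrane transporters. You might see a sodium phenotype and credit the wrong lipid.

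The reporter cannot settle this. It sees only lipid that is accessible, so it may miss a pool bound by other proteins, and soluble inositol trisphosphate competes for the same PH domain. Faster breakdown could therefore hold citrine in the cytosol even while the lipid rises. I cannot tell which explanation applies, but your two slightly brighter lines are not necessarily your strongest, and the images give you no basis for choosing a third.

Before the salt work, measure the lipids directly in roots of all eight lines and the parent, with and without your 48-hour induction. Overnight radiophosphate labelling and thin-layer chromatography will give you PtdInsP2, PtdInsP and phosphatidic acid from the same extract, normalised to total phospholipid. Take forward up to three lines with a reproducible PtdInsP2 increase and the smallest shifts in the other two. If none accumulates it, hold off on elemental analysis, because these lines would not test your hypothesis.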